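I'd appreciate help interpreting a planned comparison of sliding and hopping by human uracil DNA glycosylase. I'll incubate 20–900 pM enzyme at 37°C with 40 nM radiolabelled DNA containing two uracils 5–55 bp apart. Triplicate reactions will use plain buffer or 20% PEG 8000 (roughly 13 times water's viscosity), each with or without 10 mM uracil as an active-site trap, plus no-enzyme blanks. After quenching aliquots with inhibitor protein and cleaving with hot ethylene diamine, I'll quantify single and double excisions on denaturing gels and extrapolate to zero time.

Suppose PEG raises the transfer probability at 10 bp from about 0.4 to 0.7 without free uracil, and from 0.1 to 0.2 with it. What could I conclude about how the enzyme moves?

My first question is whether the trap works equally well in both solutions. If PEG slowed uracil capture, some hops would escape and be counted as sliding. But the 13-fold figure is bulk viscosity, and I'd expect tiny uracil to slow only roughly twofold in the polymer mesh. The enzyme should slow at least as much, lengthening each hop, so uracil gets at least comparable opportunity to catch it. Substantial trap failure should also raise the trap-resistant share of transfers, yet that barely moves, from 0.1/0.4, or 25%, to 0.2/0.7, or 29%.

I also wonder whether PEG makes excision more likely once the enzyme reaches the second site. That wouldn't cancel between buffer and PEG, so it could contribute to the rise, although explaining all of it would require the enzyme to miss over 40% of encounters in buffer. It should largely cancel in the trap-resistant share.

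I'd conclude that PEG nearly doubles productive transfer at 10 bp without appreciably changing the mix of pathways. Trap-sensitive hopping rises from 0.3 to 0.5 and still accounts for roughly 70–75% of transfers, while trap-resistant transfer rises from 0.1 to 0.2. The latter is sliding in the operational sense, including excursions too brief to trap. This fits crowding keeping the enzyme near the DNA, without implying faster movement or a switch to sliding.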